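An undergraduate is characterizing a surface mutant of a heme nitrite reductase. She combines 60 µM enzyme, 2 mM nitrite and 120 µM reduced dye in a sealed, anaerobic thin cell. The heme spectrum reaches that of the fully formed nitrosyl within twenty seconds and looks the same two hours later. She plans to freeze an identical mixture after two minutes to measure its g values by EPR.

Nitrosyl occupancy depends on how quickly the complex forms and how quickly it loses NO.

1. When does that balance spoil an EPR sample?

It does so when escaping NO drains scarce reductant, or when freezing interrupts slow formation. Excess NO donor and longer incubation then help.

2. Does either problem apply here?

Neither applies. At the actual EPR concentrations, conversion finishes in seconds and persists for hours.

3. How should she proceed?

She should mix, freeze anaerobically after two minutes and record the spectrum as planned, without adding donor.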